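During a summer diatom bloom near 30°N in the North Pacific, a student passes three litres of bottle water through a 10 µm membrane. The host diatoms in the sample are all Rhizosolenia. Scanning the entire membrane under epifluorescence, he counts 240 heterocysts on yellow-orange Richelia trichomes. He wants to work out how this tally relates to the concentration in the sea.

Water holding C heterocysts per litre leaves C × V of them on a membrane when V litres are filtered. If a fraction f is visible, the expected tally is N = f × C × V.

That fraction can collapse in Hemiaulus hauckii, whose symbionts may fluoresce only red and must then be sought in crushed live cells. These hosts, however, are Rhizosolenia, whose Richelia shows orange on filters, as it does here. The ordinary direct count therefore applies, with f taken as one. Thus C = N/V = 240/3, or 80 heterocysts per litre.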